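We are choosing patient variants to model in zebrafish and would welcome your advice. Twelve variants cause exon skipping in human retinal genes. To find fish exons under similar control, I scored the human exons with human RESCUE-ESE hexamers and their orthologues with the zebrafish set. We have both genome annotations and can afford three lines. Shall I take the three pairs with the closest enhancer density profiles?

Hold the shortlist, because those profiles could exclude your best models. Zebrafish exon boundaries look mammalian, yet the predominantly C-rich, A-poor zebrafish motifs favour amino acids those boundaries avoid.

Start by comparing A and C content in shared and fish-only motifs. Then use internal exons genome-wide to calculate each amino acid's frequency slope with boundary distance, confirming that the species agree. Keep a list only if its codon enrichment rank-correlates negatively with those slopes. Rescore all twelve pairs with human and shared sets that qualify, and prefer pairs that match under both. Function in fish still needs a splicing assay.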